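**Planning congener comparisons**

A reactive step can alter more than its intended target, and its by-products are then taken for the real thing.

Crystallographers use a kinase to put phosphate on a peptide tethered to its binding protein. The kinase probably also modifies the tether, which can then occupy the binding groove and be mistaken for the peptide.

Similarly, iron added to support an oxygenase can replace its fragile peroxide product with an isomer, probably by splitting the oxygen–oxygen bond. The enzyme gets credit for the wrong reaction, and repeating the assay only repeats the error.

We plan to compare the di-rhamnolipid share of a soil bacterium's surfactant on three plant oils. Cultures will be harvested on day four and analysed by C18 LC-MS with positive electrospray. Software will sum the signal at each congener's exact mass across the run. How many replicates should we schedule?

The ion source, like the kinase and the iron, acts on every replicate before anything is identified. It can apparently add rhamnose to mono-rhamnolipids, probably from sugar released there. Summing by mass could thus inflate the di-rhamnolipid share, however many flasks you grow. A weak heavier ion that exactly coelutes is suspect, and cannot be assumed to be the parent.

1. In a pilot, overlay each pair 146.058 Da apart.
2. Run both standards, checking that they separate and whether pure mono-rhamnolipid, at sample concentration, gives the heavier ion.
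3. Integrate each congener only at its own peak.
4. Choose replicate numbers from the variation in those corrected shares.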